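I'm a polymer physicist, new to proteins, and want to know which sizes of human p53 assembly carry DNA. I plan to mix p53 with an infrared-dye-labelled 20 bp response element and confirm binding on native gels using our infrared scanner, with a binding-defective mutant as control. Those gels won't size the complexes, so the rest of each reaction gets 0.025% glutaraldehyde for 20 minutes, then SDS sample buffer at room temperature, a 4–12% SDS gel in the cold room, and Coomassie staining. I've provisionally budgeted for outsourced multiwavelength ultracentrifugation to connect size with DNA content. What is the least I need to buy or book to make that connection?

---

You need size and DNA content for the same species. Your crosslinked SDS gel should already separate p53 monomers, dimers, tetramers and larger assemblies, and your DNA carries a dye you can scan. So the question is whether any DNA stays with the protein through that gel.

Ordinarily SDS would release it, and glutaraldehyde reacts much more readily with protein amines than with duplex DNA. However, retention need not require a covalent bond to DNA. Four p53 core domains sit around the response element, and crosslinks within and between them may preserve enough structure to hold it. You also never boil the sample, and the cold run favours keeping both the complex and the short duplex intact. I think retention is plausible enough to try first, though I wouldn't expect it to be quantitative.

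Could the signal mislead you? Free duplex is only about 13 kDa and should run far ahead of the assemblies. Nonspecific trapping should show up with your binding-defective mutant. Crosslinked proteins migrate anomalously, but the ladder of oligomers should let you count subunits, at least up to the tetramer. Coomassie is a real obstacle, because it fluoresces in the near infrared and could make every protein band appear to carry DNA.

The least you need is therefore probably nothing. Scan the SDS gel before staining, with the mutant reaction alongside, then stain that same gel and overlay the images. Dye that comigrates with an oligomer only in the wild-type lane identifies that size as carrying DNA. Treat a dark band as undecided, since it may have lost its DNA in SDS. Leave the ultracentrifugation unbooked unless the label fails to survive or you need actual occupancies in solution.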